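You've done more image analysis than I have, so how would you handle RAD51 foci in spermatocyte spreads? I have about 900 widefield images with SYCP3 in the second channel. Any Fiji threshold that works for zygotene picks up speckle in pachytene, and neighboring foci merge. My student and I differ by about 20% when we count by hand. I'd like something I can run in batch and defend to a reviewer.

I'd replace thresholding with spot detection restricted to the SYCP3 axes, which removes most speckle and separates neighbors better.

1. Stage and outline nuclei blind, using only SYCP3.
2. Segment the axes and dilate by about 0.3 µm.
3. Apply a difference of Gaussians to RAD51 (try sigmas of 1 and 3 pixels), then run Find Maxima within the mask.
4. Set prominence as a multiple of each nucleus's background noise. Tune it on 30 consensus-counted nuclei across stages, then lock the macro.
5. Validate on 30 new nuclei against both your counts, aiming for agreement comparable to yours with each other.

Save overlays, use mice as replicates, and show that conclusions survive shifting prominence by 25%. Rotating RAD51 by 90 degrees estimates chance overlap. If speckle persists, train an ilastik classifier.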